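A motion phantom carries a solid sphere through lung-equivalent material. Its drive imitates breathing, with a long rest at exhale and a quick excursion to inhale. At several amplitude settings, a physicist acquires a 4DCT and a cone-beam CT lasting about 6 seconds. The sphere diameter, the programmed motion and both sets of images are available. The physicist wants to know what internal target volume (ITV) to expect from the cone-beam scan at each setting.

Begin with geometry. A sphere of diameter d has volume V = πd³/6. With amplitude A, defined as half the peak-to-peak travel, it sweeps out an additional cylinder of length 2A. The full envelope is therefore V + πd²A/2, which the 4DCT maximum intensity projection (MIP) should approach.

One might expect any scan spanning a breath to show this envelope. However, a fast cone-beam scan sees each moment from a different direction. The exhale position appears at many angles, while positions toward inhale appear at few and reconstruct as faint, distorted smears. With long travel, little beyond the resting sphere can be contoured, and the loss sets in abruptly.

The prediction thus depends chiefly on the regime. For a 2 cm sphere with cos⁶ motion, proceed as follows.

1. At amplitudes up to 10 mm, predict the MIP volume.
2. From 15 mm, predict about 1.2V, or 5 cc. This is roughly two fifths of the MIP or less, and extra travel adds almost nothing.
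3. Between those amplitudes, measure instead of interpolating.
4. Allow for the settings. Sinusoidal or hysteresis motion keeps about four fifths at 15 mm. Changing the algorithm or the period within 4–8 seconds will not prevent cos⁶ collapse, and metal artifact reduction can bring it on at 10 mm.
5. Threshold at −600 HU and remove artifacts manually in a fixed lung window. Repeat scans whenever the period exceeds the scan time.
6. Register on the stationary phantom body. Expect Dice overlap with the MIP near 0.8 for a complete envelope and around a half or less for a collapsed one.
7. Confirm with a 60-second scan, which should recover the envelope up to 20 mm amplitude.

Never accept a collapsed contour as the motion envelope. These limits rest on one sphere size, one scanner model and periodic motion, so sweep the amplitude to locate your own transition.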